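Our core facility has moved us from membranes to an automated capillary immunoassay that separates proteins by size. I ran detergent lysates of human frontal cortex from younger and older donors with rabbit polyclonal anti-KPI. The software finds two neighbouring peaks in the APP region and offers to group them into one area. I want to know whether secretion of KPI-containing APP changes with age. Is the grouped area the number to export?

**Best answer**

Export the peaks separately, because a different instrument does not change what the antibody binds. On cortex blots, anti-KPI can detect an extra band near 100 kDa, possibly immature APP or APLP2, that sAPPα and sAPPβ antibodies both miss. Grouping could count that material as secreted APP.

That evidence comes from one antiserum and a few extracts, and apparent sizes shift in capillaries, so assign your peaks directly. Run pooled lysate with anti-KPI and with cleavage-specific anti-sAPPα and anti-sAPPβ in parallel capillaries. Find the KPI peak aligned with their higher-mass peaks. Ignore their lower-mass peaks, which come from APP695 and lack KPI.

Integrate only the matched peak, stopping at the valley, and normalise to total protein. Record the other as unidentified. If the peaks will not resolve, use a two-colour blot from a 7.5% gel.

Report the result as APP-KPI immunoreactivity, since your detergent lysate contains full-length APP that can migrate with the cleaved forms. To address secretion, compare the higher-mass peak from each cleavage-specific antibody across ages.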